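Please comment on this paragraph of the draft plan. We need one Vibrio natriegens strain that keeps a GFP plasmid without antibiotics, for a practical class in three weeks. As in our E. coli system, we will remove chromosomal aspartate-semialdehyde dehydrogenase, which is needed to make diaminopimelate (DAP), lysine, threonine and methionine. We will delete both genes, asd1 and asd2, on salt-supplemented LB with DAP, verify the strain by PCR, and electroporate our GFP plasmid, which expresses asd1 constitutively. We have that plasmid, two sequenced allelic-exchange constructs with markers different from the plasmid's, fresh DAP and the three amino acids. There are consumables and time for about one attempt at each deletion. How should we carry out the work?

Let's follow the cells through your proposed order. After the first deletion, they probably manage on the remaining enzyme. After the second, they make no aspartate semialdehyde, and they must form colonies, grow up and survive electroporation in that state. LB supplies lysine, threonine and methionine, and you add DAP, which is enough for E. coli. But does Vibrio use that intermediate for anything else?

From what I know of the genus, it does. Vibrios use it to make ectoine for salt tolerance, and also to make polyamines, particularly norspermidine. Ectoine worries me less, because yeast extract supplies substitutes such as betaine. I can't count on LB to replace norspermidine, though, and your three amino acids won't do it. Nor do we know how well this strain takes up DAP. So the double mutant might be very sick or unrecoverable. When the second exchange resolves, you would get only wild-type revertants, and your one attempt would be gone.

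We could try more supplements, but that is guesswork on a three-week deadline. And the class never needs the empty double mutant. If the plasmid is already there, the cells keep making the intermediate throughout, and every downstream pathway stays supplied.

Does anything prevent that order? The markers differ, so you can select each step, and asd1 is constitutive, so it needs no induction. The asd1 deletion construct could recombine with the plasmid, but its arms target chromosomal flanks, which an expression plasmid should largely lack. The plasmid copy would, however, give a positive result in an internal asd1 PCR, so verification needs chromosomal primers outside the arms.

I would electroporate the GFP plasmid into the wild type first, then delete asd1 and asd2 in turn on your planned medium, keeping plasmid selection on. Confirm both deletions with those outside primers, then passage without antibiotic or DAP and check that the colonies stay green. I'm not sure the original order would fail, but I'm confident this one gives you better odds with the same materials.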